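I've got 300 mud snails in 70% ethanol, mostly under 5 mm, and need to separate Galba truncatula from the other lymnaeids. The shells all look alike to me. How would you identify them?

I'd use PCR, since shells and dissection are both unreliable at that size.

1. Sort and photograph them under a dissecting microscope. Set aside any with an operculum or a left-handed coil, which aren't lymnaeids.
2. Take a snip of foot, or crush the smallest whole, and let the ethanol evaporate. Bleach and rinse tools between snails.
3. Extract in plates using 100 µl of 5 to 10% Chelex with proteinase K, at 56°C for one to two hours, then 95°C for ten minutes.
4. Run a published G. truncatula-specific PCR, such as an ITS2 assay, on 1 to 2 µl of supernatant. Include a confirmed specimen and extraction blanks.
5. Retest negatives at 1:10 alongside general snail primers, because mucus inhibits PCR and a failure looks like another species.
6. Sequence ITS2 or COI from about ten positives and a selection of negatives, comparing against well-documented references, as some GenBank entries are misnamed.

If you need every species named, or collected where lookalikes such as G. schirazensis occur, sequencing all 300 is simpler, though dearer. Without PCR, ask a museum malacologist to name the largest and record the rest as unidentified juveniles.

For fluke testing later, extract the whole body, since a foot snip can miss larvae in the digestive gland.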